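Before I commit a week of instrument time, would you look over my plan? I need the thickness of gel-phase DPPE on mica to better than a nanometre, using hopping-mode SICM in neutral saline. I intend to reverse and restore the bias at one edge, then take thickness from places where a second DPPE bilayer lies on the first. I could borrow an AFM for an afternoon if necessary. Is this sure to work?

It is the right plan, though not guaranteed. The stacked step is known to be independent of bias and to match AFM for DPTAP in DC mode, so confirm it for your lipid and mode on the first day.

You are right to distrust the mica step. In DC mode, its height depends on bias because DPPE and mica differ in charge, and hopping mode is probably affected too. Averaging is no fallback, since a roughly 5 nm DPPE bilayer averages near 9 nm in DC scans at ±100 mV.

1. Find a field containing bare mica, a single bilayer and a broad, flat second layer. The offset cancels between flat regions with identical surfaces.
2. Scan at +100, −100 and again +100 mV, pipette relative to bath. Wait 2–5 minutes after each switch.
3. Compare both steps across the scans. A reversible change at the mica step alone indicates the artifact. If the heights fail to return, deal with drift or sample change before continuing. Similar readings at the mica step do not validate it, because both can be low.
4. If the stacked step stays constant, take your thickness from it, using plateaus away from the edge.
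5. Use the AFM afternoon to confirm that value, working in your imaging buffer at about 100 pN to limit deformation. Charge can affect AFM too, so compare with the expected molecular height. This is also how to get height above the mica itself.

If you find no stacks and lose access to the AFM, the first thing to try is subtracting the lipid-minus-mica standoff difference, simulated for your pipette and effective charges. It remains an estimate until checked against a known thickness. An uncorrected +100 mV DC scan comes within about 1 nm, which is too loose for your target.

Go ahead and book the week. Report the stacked step if it passes these checks, and otherwise use the AFM value.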